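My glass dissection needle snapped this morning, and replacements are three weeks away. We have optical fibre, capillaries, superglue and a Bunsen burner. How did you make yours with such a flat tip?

I haven't made one myself, but the flat tip comes from cleaving the fibre: nick it and pull, and the glass breaks square. Keep the tip out of the flame, which rounds it.

1. Check that the fibre is glass, ideally about 50 µm across. Telecom fibre is 125 µm when stripped, which is clumsy for yeast tetrads.
2. Soften a capillary in the flame and bend a right angle about 1 cm from the end, or reuse your old holder.
3. Strip any plastic coating, softening it in acetone if needed, and wipe with ethanol. Turn the burner off first.
4. Tape the fibre down under slight tension, nick it lightly with a fresh razor or diamond scribe, and pull lengthwise. Make a dozen pieces about 1 cm long, wearing eye protection and collecting offcuts on tape.
5. Inspect them under the microscope and choose a square end with no lip.
6. Superglue it to the bent arm, matching the old needle's height, with 3 to 5 mm projecting. Align it so the face will sit parallel to the agar.
7. Cure overnight in open air, since trapped fumes fog the tip.

If it cuts the agar or won't lift spores, check the angle before trying another piece. If your fibre is too thick, pull a heated capillary into a hair-thin thread and cleave that instead.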